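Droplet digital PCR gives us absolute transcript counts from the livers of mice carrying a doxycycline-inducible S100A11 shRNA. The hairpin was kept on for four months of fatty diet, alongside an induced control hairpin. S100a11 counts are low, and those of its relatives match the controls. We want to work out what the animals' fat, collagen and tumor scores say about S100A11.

Ordinarily, unchanged counts establish specificity, but that ignores translation and decay. At steady state, protein = mRNA × translation rate ÷ decay constant. Constant mRNA therefore permits S100A10 protein loss, which sustained S100A11 silencing can cause and brief cultures miss.

Outcomes would then reflect both losses, possibly overstating fibrosis relief and hiding tumor protection. Hence, blot these livers and calculate treated ÷ control for loading-normalized S100A10.

Check this yourself, since it may not hold everywhere and labs conflict over whether S100A10 loss raises or lowers fat. If the ratio is reliably below one, determine that direction by silencing S100A10 alone in your model.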